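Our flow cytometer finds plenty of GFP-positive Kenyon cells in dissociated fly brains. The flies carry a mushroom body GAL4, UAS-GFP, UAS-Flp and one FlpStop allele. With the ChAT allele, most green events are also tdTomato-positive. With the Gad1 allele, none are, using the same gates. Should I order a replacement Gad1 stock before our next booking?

Test it before replacing it. Kenyon cells are cholinergic, and a UAS reporter inside Gad1 may stay dark in them despite GAL4 and Flp, apparently because that locus is silenced. Cytometry is as vulnerable to this as microscopy. Your ChAT sample already validates the driver, Flp and detection. Cross the Gad1 allele to nSyb-GAL4 with UAS-Flp. If other neurons turn red, keep the stock and record zero labelling for Kenyon cells. If none do, check the stock and cross. Silencing remains unproven, and only a DNA test, such as orientation-specific PCR on sorted cells, will establish inversion.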